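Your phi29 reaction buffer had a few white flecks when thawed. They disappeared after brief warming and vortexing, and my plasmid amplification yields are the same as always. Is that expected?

Yes, that's expected, and the buffer is fine to keep using. Freezing concentrates the ingredients, so DTT or salts can come out of solution as white flecks. Since they redissolved and your yields are unchanged, there's nothing to replace or repeat.

Just make sure the buffer is clear and well mixed before pipetting. If the flecks return, a couple of minutes at 37°C and a vortex will do. If you thaw that tube often, small aliquots at −20°C will help the DTT last.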